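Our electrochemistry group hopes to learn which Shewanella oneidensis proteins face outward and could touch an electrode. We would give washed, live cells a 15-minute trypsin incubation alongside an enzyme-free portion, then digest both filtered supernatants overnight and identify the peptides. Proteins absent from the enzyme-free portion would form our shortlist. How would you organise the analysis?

Start by comparing proteins your strain is known to secrete between the two portions. In live Salmonella enterica, secreted proteins such as FlgM show up with trypsin and go undetected in digested controls. Whether Shewanella does likewise needs checking, because your shortlist would then admit secreted proteins regardless of location.

If recovery is similar, subtract those proteins normally. If they are absent from both, verify secretion before interpreting the comparison. If they appear only with trypsin, call that protease-dependent recovery and don't infer location from subtraction. Confirm candidates by intact-cell antibody staining before planning electrode experiments around them.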